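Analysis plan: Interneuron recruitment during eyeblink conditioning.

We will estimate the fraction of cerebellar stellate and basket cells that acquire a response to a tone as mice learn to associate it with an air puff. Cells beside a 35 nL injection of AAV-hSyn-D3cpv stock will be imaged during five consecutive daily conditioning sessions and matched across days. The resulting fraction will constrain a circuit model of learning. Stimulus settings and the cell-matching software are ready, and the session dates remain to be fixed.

The estimate requires cells that stay healthy throughout learning. These interneurons are bright by days 3–4 but may deteriorate around day 6, or day 12 with mannitol, so waiting three weeks could leave only unrepresentative survivors. We will habituate mice before surgery, give mannitol before the virus, and work backward from day 10. The latest start is 10 − (5 − 1) × 1 = day 6, so conditioning will occupy days 5–9. Because these timings are weakly established, pilot stacks will set the final deadline two to three days before axonal beading or other damage appears.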